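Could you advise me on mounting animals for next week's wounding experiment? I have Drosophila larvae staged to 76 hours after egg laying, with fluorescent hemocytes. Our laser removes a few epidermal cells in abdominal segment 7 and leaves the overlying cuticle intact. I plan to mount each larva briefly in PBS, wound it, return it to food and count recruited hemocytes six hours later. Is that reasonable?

Yes, go ahead with PBS. Mineral oil matters when a needle opens the pressurized body of a larva this age, letting gut and fat body escape into aqueous buffer. Your laser leaves the cuticle sealed, so the organs have no route out. Mount each animal with minimal compression, ablate at your established settings and return it promptly to food. Mount unwounded siblings for the same duration. At six hours, count hemocytes within an equally sized region of segment 7 in both groups.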